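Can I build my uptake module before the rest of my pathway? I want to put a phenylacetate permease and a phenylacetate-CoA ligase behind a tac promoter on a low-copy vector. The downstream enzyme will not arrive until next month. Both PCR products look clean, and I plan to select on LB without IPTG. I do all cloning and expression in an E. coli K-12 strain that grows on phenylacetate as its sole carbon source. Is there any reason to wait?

Most people would assemble the two genes now and add the downstream enzyme later, and that is the right plan here.

Pairing a transporter with a CoA ligase can cause trouble when the host has no use for the resulting thioester. With benzoate in E. coli, leaky expression and traces of substrate in rich medium appear to strand CoA as benzoyl-CoA. In that situation, you would include a consuming enzyme from the start.

Your strain, however, grows on phenylacetate. E. coli does this through its paa pathway, which breaks down phenylacetyl-CoA and returns the CoA to circulation. The thioester itself induces that pathway, so whatever your module makes from LB already has somewhere to go. You have no reason to enlarge the construct or change the medium on that account.

Run the assembly, transform, and plate on LB with your antibiotic. Screen a handful of colonies by PCR, sequence two or three positives, and confirm activity as you would for any new expression plasmid. Add the last gene when it arrives.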